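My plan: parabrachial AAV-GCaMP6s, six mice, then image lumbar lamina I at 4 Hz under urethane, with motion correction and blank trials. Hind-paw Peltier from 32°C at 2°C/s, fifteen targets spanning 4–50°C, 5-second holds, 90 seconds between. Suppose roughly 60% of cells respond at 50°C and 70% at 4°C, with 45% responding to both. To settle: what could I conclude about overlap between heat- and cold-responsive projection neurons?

Virus taken up in the parabrachial nucleus labels spinal neurons projecting there, and GCaMP6s reports their firing as a calcium signal that builds over successive spikes and decays over a second or more. Imaging at 4 Hz captures this comfortably. Blank trials and motion correction guard against false responses, and testing the same cells at both extremes measures overlap directly.

Is a 5-second hold long enough for heat? The ramp to 50°C takes 9 seconds, including about 3.5 seconds above 43°C, so the skin surface spends more than 8 seconds at noxious temperatures before cooling begins. Heat nociceptors and their spinal targets generally respond within a few seconds at this intensity. A longer hold might enlarge responses or recruit a few slow cells, but that would leave the dual responders already observed intact. The hold is adequate.

The figures divide into 45% responding to both, 15% to heat only, 25% to cold only and 15% to neither. Thus, 75% of heat-responsive cells also respond to cold, and about 64% of cold-responsive cells also respond to heat. Independent sensitivities would give 42% overlap, so there is little sign of either segregation or preferential pairing. I will report these proportions for each mouse.

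I could conclude that, under urethane, heat- and cold-responsive lamina I spinoparabrachial neurons overlap extensively. Just over half of the thermally responsive cells signal both extremes, alongside smaller heat-selective and cold-selective groups.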